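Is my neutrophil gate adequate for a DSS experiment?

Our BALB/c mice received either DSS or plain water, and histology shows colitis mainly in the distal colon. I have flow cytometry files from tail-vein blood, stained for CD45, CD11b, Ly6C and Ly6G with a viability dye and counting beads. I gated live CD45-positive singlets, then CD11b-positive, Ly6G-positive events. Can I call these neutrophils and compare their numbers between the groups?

Yes, that gate is appropriate. Ly6G becomes misleading when the sample contains mouse distal colon, because the absorptive epithelial cells there express it too, even without inflammation. In that tissue you need an independent neutrophil marker and exclusion of epithelium. Your cells came from tail-vein blood, so colonocytes are not contributing, wherever the colitis is located.

Carry on with the usual analysis. Check compensation, confirm that the gated cells have the expected granulocyte scatter, and apply the same gating strategy to both groups. Viewing Ly6G against Ly6C will help you check the separation from monocytes.

Calculate neutrophils per microlitre as (neutrophil events ÷ bead events) × (beads added ÷ microlitres of blood stained). Compare the groups using one value per mouse at each time point. These absolute counts are more informative than percentages alone, which also shift when other leukocytes change. Report the result as circulating neutrophils, since that is the compartment you sampled. You do not need to add markers or repeat the staining.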